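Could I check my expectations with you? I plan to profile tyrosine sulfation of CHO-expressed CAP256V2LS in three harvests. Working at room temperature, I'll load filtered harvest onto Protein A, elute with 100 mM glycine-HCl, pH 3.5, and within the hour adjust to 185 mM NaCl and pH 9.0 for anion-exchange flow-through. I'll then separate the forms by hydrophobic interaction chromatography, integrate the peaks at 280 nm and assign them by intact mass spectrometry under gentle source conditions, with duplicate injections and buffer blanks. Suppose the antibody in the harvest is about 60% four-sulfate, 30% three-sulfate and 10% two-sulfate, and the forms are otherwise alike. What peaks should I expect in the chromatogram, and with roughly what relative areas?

Each sulfate adds a negative charge to an exposed tyrosine and makes that patch less hydrophobic, so on a descending salt gradient I'd expect the most sulfated form to elute first. Sulfation reduces tyrosine's absorbance at 280 nm, but one tyrosine contributes only about 1,500 per molar per centimetre to an antibody total of roughly 200,000. The forms should therefore respond equally to within a percent or two, and area will track abundance.

The step I'd pause over is the Protein A elution, because sulfotyrosine is acid-labile, and any loss would turn four-sulfate antibody into the lower forms. To move 60% down to even 55%, about one in twelve of those molecules would have to lose a sulfate within the hour. Rapid hydrolysis takes strong acid and heat, though, something like 1 M HCl near boiling for a few minutes. At pH 3.5 you have roughly 3,000 times less acid, and room temperature slows the reaction by further orders of magnitude. Any loss should be well below your integration error, and the ester is stable once you move to pH 9. I'd keep the elution as it is.

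For the assignments, neighbouring peaks should differ by about 80 Da when you compare the same glycoform, and your gentle source conditions will help keep the sulfates attached while you confirm the order.

So expect three peaks that mirror the harvest: the four-sulfate form first at about 60% of the area, the three-sulfate form next at about 30%, and the two-sulfate form last at about 10%.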